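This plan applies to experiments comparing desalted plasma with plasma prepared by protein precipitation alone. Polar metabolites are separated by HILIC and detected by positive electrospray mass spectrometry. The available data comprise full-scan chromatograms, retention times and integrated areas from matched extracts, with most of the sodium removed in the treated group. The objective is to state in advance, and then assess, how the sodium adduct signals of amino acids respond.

The analysis shall allow adducts to move in either direction. Sodium supply alone is a poor predictor, because the same sodium can nearly extinguish ionization at its chromatographic apex. The working model is:

Adduct area ∝ recovery × ionization efficiency × adduct fraction.

1. Establish the position and width of the sodium band from its formate cluster, m/z 226.95.
2. Classify amino acids before examining their areas. Polar ones following the band are expected to show greater [M+2Na−H]⁺ areas, even with over 90% of sodium gone, probably because suppression was their main constraint. Only the earliest, least polar ones are expected to decline. Intermediate ones may show no shift.
3. Calculate treated-to-control fold changes from absolute areas for each ion form.
4. Assess suppression by post-column infusion of labelled analytes, expressing each extract's signal as a percentage change from a solvent blank.
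5. Examine recovery where signals drop, since cation exchange partly retains arginine.

The expected pattern is provisional, and the effects of polarity and retention have not been separated. Magnitudes shall be measured locally.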